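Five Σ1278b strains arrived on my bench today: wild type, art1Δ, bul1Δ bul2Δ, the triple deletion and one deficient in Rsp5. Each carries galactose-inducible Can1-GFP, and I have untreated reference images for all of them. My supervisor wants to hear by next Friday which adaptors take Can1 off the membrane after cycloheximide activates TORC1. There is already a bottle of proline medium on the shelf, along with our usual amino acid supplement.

Both bottles can stay on the shelf. Proline would hold TORC1 low, but cycloheximide would then be expected to internalise Can1 even in my triple deletion, falsely clearing every candidate. Few data support that effect, so a small side culture would be a useful check. The supplement is risky because arginine exposes Can1's Art1 recognition site, and lysine and histidine may too.

I will use minimal medium at pH 6.1 with 10 mM ammonium sulfate as its only nitrogen, covering auxotrophies genetically. Cycloheximide can still push TORC1 higher from there. After galactose induction, I will give 3% glucose for an hour and then 50 µg/mL cycloheximide for three hours.

Two concentric ellipses, just outside and just inside each cell's membrane, will give me mean membrane intensity divided by mean internal intensity. Relative to untreated cells, this should drop in wild type and art1Δ but barely move without Bul1/2 or Rsp5.

Should my supervisor insist on proline, I will replace the drug with ammonium and delete YPT6, since Can1 otherwise largely recycles.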